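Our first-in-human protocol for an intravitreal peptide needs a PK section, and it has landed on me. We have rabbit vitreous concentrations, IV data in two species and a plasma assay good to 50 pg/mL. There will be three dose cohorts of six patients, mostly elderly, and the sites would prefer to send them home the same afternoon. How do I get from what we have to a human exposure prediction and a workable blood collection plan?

Model the eye as a first-order depot feeding plasma, with and without a transit compartment, since drug leaving the vitreous can be slow to reach blood. Scale IV clearance and volume allometrically (exponents 0.75 and 1), assume complete absorption, and start with twice the rabbit vitreal half-life for both ocular steps. Simulate each dose, varying clearance and both half-lives two- to threefold and allowing for reduced renal function.

Slow transit can put the peak at one to three vitreal half-lives, but some drugs peak much earlier. Check rabbit plasma after intravitreal dosing, and cover both windows in patients.

Provisionally, sample everyone predose, at 1, 2 and 4 hours, then at eye checks 1, 7, 14 and 28 days later. Add home visits where the late window falls between these, such as that evening or day 3. No overnight stay should be needed for PK.

Compare the simulations with 50 pg/mL before fixing visits. If even the top dose falls below it, reduce sampling and make the objective confirming low exposure. Specify Cmax and AUC "where data permit", record actual times, and check whether tubes need protease inhibitors.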